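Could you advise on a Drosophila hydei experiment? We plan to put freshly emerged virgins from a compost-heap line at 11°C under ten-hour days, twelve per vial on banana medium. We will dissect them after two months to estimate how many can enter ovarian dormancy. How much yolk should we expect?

Your estimate relies on an effect lasting as long as its stimulus, and prolonged stimuli often lose their grip. Repeated mood-inducing films, for example, keep changing how people feel while influencing their choices less and less, and nobody knows why. If your ovaries similarly stop responding to cold, you will see renewed yolk and undercount dormancy.

I cannot give a figure for hydei, but there is reason to check. In melanogaster treated this way, about half have yolk at one to two weeks, the fewest near three, and about half again by six to nine, without rewarming. Deep arrest there is a passing phase that must be located strain by strain. Score four vials at each of weeks 0, 1, 2, 3, 4, 6 and 9 before settling on an endpoint.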